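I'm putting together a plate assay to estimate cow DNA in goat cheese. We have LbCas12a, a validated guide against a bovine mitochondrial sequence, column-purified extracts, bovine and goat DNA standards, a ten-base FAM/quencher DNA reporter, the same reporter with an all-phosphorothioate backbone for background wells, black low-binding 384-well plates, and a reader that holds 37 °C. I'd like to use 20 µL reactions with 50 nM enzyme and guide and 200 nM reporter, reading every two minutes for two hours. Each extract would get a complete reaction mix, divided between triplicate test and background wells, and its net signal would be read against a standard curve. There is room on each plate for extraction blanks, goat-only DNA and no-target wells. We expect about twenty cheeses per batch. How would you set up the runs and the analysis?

The weak point is the background subtraction. Those wells will contain enzyme, guide and any bovine target, so Cas12a will be active in them. A phosphorothioate backbone slows cleavage but may not abolish it, though results on this differ between labs, and over two hours the background could rise with cow content while the test wells plateau. Subtraction would then compress or even reverse the top of the curve. I am unsure how large that leak would be with your reporter, but the backbone also resists stray nucleases, so even a perfectly stable version would miss the extract-driven cleavage you need it to reveal.

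Other concerns look smaller. Column purification should remove most fat, calcium and protein, goat-only wells will expose cross-reaction, and extraction blanks cover contamination. Ordinary sealing should control evaporation. The reporter is also a finite substrate, so strong samples will converge at late times, which favors early rates over endpoints. Mitochondrial copies per unit of DNA vary among milks, so your result will be a bovine DNA equivalent and only a rough guide to milk proportion.

I would replace the phosphorothioate wells with ordinary reporter and Cas12a without guide, making separate test and background mixes before adding extract. Keep your concentrations, preassemble enzyme and guide for the test mix, load equal total DNA, then seal, spin and read promptly. Twenty cheeses take 120 wells, leaving ample room for your controls and about eight bovine-in-goat standards from zero to 100%, treated identically on every plate. Fit each well's early linear slope, subtract the mean matching background slope, and interpolate within the range where the standards respond steadily. Report samples indistinguishable from goat-only DNA as not detected, quoting the lowest standard you can reliably distinguish, and rerun those above the usable range after dilution in goat DNA.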